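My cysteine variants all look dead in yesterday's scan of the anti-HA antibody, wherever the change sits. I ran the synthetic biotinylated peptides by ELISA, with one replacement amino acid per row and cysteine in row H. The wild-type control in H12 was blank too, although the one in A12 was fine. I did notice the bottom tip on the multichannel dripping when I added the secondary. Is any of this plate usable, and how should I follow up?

Yes, rows A to G are probably usable, but discard row H. The wild-type control in H12 failed too, so the dripping tip most likely left that row short of secondary. This plate tells you nothing about cysteine yet.

Before keeping the rest, check that the blanks are low and that substitutions outside the epitope read close to A12 in every row. Look for odd wells where drips could have landed, especially in row G.

Repeat the cysteine peptides in duplicate on a fresh plate, with the same concentrations and development time. Spread them over different rows, each with a wild-type control and a no-peptide blank, and include two or three variants from yesterday to link the plates. First test the multichannel with fresh tips by drawing up water and holding it for 20 seconds. If the bottom channel still drips, use another pipette and have its seal checked.

If the wild type works and the cysteine variants stay blank everywhere, suspect oxidation. Treat fresh aliquots with about 1 mM neutral TCEP for 30 minutes before capture, treating the wild type alike, and wash well before adding antibody. Should that fail, check the peptides' solubility and the supplier's mass spectra.

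Losses confined to particular epitope positions are likely to be real. For future scans, keep a wild-type well in every row.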